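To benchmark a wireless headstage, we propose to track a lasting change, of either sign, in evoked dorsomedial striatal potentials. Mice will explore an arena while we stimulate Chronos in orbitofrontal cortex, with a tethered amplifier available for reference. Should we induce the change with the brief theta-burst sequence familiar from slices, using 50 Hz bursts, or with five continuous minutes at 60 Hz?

A benchmark needs a known signal, and your first option is known from different conditions. If a standard stops working when moved, the instrument gets blamed for reporting nothing.

That could happen to your headstage. Slice protocols transfer to certain awake preparations, but here theta-burst, like 5 Hz, can produce no appreciable change, whereas prolonged 60 Hz strongly depresses responses. Similar pulse rates don't make your options equivalent: one delivers about 400 pulses and the other 18,000.

I recommend 60 Hz, confirmed first on the tethered amplifier, because support is limited and results differ among laboratories. Collect half an hour of test responses at 0.2 Hz on either side of induction, and compare each mouse's average with time-matched controls given only test pulses. Once depression is established on your rig, ask the headstage to reproduce it.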